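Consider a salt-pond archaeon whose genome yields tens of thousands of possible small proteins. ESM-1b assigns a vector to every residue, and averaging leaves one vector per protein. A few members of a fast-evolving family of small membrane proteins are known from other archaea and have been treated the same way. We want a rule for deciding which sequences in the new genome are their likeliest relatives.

Averaging leaves vectors of differing lengths. For query q and candidate x at angle θ,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Normalizing erases the first term and leaves only the cosine ordering. Unrelated sequences pointing the same way could then displace a relative for every query, making an empty shortlist uninformative. Hence, rank by ascending ‖q − x‖, or Manhattan distance, without normalizing. The algebra is exact, but this explanation is untested and success varies by lab. Verify that known members, excluding self-matches, reach each other's top five against the entire genome.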